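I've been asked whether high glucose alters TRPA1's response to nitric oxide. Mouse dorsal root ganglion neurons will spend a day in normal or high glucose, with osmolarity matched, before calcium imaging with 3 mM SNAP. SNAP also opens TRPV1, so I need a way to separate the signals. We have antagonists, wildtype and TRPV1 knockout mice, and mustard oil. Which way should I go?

I want to take one thing out and read what's left as normal. But linked functions can fail together, and then the one I removed seems responsible for everything. I remember that restoring one sugar on HIV's envelope shuts out antibodies to an adjacent site as well as the intended ones, so their contribution goes unseen.

TRPA1 could go unseen in my knockouts, if TRPV1 activity helps keep it working. With both glucose groups at background, I'd miss a real effect.

Indeed, TRPV1 deletion can practically wipe out slow TRPA1 responses to SNAP, although strong mustard oil still works. The evidence is slight and labs' results differ, with lidocaine and hemin responses often surviving, so I'll pilot first.

I'll compare counts and amplitudes in knockouts against wildtype cells given 1 µM BCTC three minutes early, which should block TRPV1 and spare most slow responders. If the knockouts fall short, I'll try reviving them with ten minutes of 100 µM forskolin and 50 µM m-3M3FBS, and run the glucose comparison in unsensitised wildtype cells under BCTC.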